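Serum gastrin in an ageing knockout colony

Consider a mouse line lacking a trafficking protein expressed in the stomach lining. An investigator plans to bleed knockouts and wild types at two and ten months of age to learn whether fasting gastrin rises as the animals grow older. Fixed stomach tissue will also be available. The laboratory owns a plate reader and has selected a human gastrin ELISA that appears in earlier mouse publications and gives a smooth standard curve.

Run sera from mice known to have high gastrin, and change to a mouse-validated radioimmunoassay if the kit cannot distinguish them from matched normal animals. Where that radioimmunoassay is readily available, prefer it from the outset.

Prior publication does not guarantee that a human ELISA detects even marked mouse hypergastrinaemia. Weak recognition, insufficient sensitivity or serum background could each conceal it. Human calibrators and spikes leave recognition of the mouse hormone untested, while cross-reacting material may dilute perfectly well. Evidence of this failure is confined to one kit and its mechanism is unresolved, so each assay should be judged on its own controls.

Begin by securing roughly four positive and four normal sera. Suitable donors are mutants unable to secrete acid, or mice under prolonged, strong proton pump inhibition with verified acid suppression. Fast all animals for the same period and compare like ages. Chill blood immediately, centrifuge it cold and hold serum at −80 °C, with unthawed portions in reserve.

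Assay the controls in advance or beside the experimental sera, together with spike recovery and dilution series. Carry a high serum down to normal concentrations, since a kit that registers a huge excess may still overlook a twofold change.

Evaluate the controls before anything else:

Fold change = exp(mean ln positive − mean ln normal).

Form a Welch confidence interval on the log scale and back-transform it. Separation must be clear and near the size expected for the donors. An absent or heavily compressed difference makes the run uninformative even when every technical check passes. Once the controls succeed, apply the same calculation to the genotypes at each age. Without them, neither similar means nor a tight interval excludes an effect.

Lastly, compare the answer with parietal cell counts per gland at matched sites, or with maximally stimulated acid secretion, which luminal pH reflects poorly. Normal readings from mice with diminished secretory capacity should be confirmed by another assay.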